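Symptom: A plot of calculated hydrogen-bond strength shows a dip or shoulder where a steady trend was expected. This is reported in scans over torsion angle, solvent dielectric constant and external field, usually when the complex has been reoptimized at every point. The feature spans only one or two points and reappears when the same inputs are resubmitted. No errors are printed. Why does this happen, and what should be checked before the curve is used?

Most likely the optimizer has settled into a different minimum at those points, such as a flipped OH or a bifurcated contact. Identical inputs follow the same path, so repeatability doesn't make the feature physical. Overlay the structures with their neighbors, and plot complex and monomer energies separately, since either can switch conformer.

Then restart the suspect points from both neighbors' geometries and orbitals. If the results depend on direction, you have competing minima. Follow one consistently, or report the lowest and mark the switch.

If the structures match, suspect premature convergence or numerical noise. Tighten the optimization, refine the integration grid and any solvent cavity mesh, and check for imaginary frequencies outside the scanned coordinate, displacing along any you find. A feature that survives these checks and finer sampling is probably real. In field scans, though, contact length and stiffness need not track strength, so if you plotted either, check it against the binding energy, with monomers optimized in the same field.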